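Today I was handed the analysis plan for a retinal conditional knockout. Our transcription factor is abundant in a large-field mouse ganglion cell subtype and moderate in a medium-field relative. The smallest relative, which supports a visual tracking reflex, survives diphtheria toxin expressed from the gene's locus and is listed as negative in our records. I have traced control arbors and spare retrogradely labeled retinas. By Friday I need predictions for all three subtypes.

I cannot read survival as zero expression, since a level too low to kill could still support growth. First I will run fluorescent in situ hybridization on the labeled cells, taking mean intensity minus background and checking against knockout tissue. If there is signal, I predict that all three subtypes shrink, with the smallest falling below its own normal size. Tracking may persist but worsen, so I will measure its gain. I am extrapolating from evidence on one factor, so a pilot must test the direction and supply the magnitude.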